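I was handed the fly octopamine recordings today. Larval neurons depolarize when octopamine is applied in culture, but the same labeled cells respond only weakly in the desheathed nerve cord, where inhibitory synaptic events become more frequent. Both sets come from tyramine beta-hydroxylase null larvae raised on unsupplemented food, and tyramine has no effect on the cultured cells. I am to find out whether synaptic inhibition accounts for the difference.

Could the cord already be supplying a full dose? That happens when intact tissue releases enough of a modulator to saturate its response, and it would call for suppressing production before blaming the circuit. These larvae, though, lack the enzyme that makes octopamine. They accumulate its precursor, tyramine, but that does not drive this response. I have no octopamine supply to remove, so I will proceed with the synaptic experiment.

First I need an antagonist that eliminates the inhibitory events, and picrotoxin is a sensible candidate. I will check that it spares the octopamine response in culture. Then I will give the same octopamine dose to cords in antagonist and cords in vehicle, taking the change in potential between spikes at matching times. Starting voltages need to be comparable, since removing inhibition may shift them.

A larger depolarization under the antagonist would support opposing inhibition. If the response stays weak, I will look at drug access and at whether culturing changes these cells.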